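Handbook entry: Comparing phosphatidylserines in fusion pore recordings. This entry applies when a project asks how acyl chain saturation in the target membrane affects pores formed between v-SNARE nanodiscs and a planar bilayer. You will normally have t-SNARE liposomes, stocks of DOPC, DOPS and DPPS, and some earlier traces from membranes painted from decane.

1. Suspend the lipids in pure water at 30 mM. Decane dissolves DPPS too poorly for painting, and substituting DOPS discards the packing under investigation.
2. Blend 5 µL with 1 µL of t-SNARE liposomes (about 400 µM lipid, 400 nM protein), so protein and lipid arrive together.
3. Vacuum-dry this over the horizontal aperture for 60 minutes to deposit both where needed.
4. Mount immediately and rehydrate from inside with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Press on the cup's top to force buffer through, because dried lipid blocks the hole.
6. Add cis buffer (25 mM HEPES, 100 mM KCl), then brush plain decane across the opening. This lets the hydrated lipid form a bilayer.
7. Replace the cis buffer to remove debris. Verify thinning by capacitance and a quiet baseline before adding nanodiscs.
8. Make all controls this way, so only composition varies.
9. Test function, since sealing cannot prove incorporation. With synaptotagmin-1, 0.5 mM free calcium should stabilize pores in DOPS but not DPPS. Mixtures other than 20% PS in DOPC need their own validation.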